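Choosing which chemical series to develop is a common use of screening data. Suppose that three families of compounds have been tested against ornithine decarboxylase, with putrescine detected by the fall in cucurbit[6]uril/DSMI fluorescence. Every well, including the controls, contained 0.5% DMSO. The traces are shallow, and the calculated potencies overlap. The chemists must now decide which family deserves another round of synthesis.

The choice requires new measurements. DMSO competes with DSMI for its host, leaving a signal fraction of roughly 1/(1 + DMSO%/0.056), here one tenth. Matched controls are equally dim, so normalising leaves the ranking dominated by noise. Repeat with no more than about 0.005% DMSO at detection, confirming this provisional limit by solvent titration. Either use aqueous stocks, or run reactions without reporter and dilute timed samples at least 100-fold into it. Verify with matched standards that the diluted putrescine is detectable and that the compounds leave the reporter unaffected. Then rank the families.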